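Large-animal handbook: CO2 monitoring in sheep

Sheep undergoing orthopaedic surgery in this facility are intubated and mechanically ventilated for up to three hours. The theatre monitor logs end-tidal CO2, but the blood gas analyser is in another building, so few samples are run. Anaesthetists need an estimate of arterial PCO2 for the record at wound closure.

Take the estimate from a 4-second exhalation that directly follows a 10-second end-inspiratory hold. This practice rests on limited human evidence, so obtain veterinary approval and verify it in sheep.

1. Confirm stable circulation and passive ventilation. A hold can reduce venous return, and breathing efforts can lower the reading.
2. Select 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2. This gives slowly emptying lung regions 4 seconds to contribute.
3. Pause at full inspiration for 10 seconds. This is the crucial step, probably because alveolar gas mixes and approaches venous PCO2. Longer expiration alone seems to recover only part of the shortfall.
4. Read the end of the first plateau, then resume the original ventilation. Do not average back-to-back attempts, since each may alter the next.
5. Add no dead-space correction. The usual shortfall does not behave as a fixed dilution, and in people it vanishes on average, even in non-severe acute respiratory distress syndrome. Readings run 1–2 mm Hg above arterial, with a standard deviation of about 3.
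6. Pair your initial readings with pre-hold arterial samples, because bias and scatter may differ in sheep.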